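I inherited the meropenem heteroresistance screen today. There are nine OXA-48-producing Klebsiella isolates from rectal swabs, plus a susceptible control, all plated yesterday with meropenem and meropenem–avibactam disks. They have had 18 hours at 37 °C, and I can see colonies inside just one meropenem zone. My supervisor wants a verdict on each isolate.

Survivors in OXA-48-like producers can stay invisible overnight yet form colonies by 40 hours. That leaves my eight clean isolates undetermined. I'll take photographs, put everything back, and compare at hour 40, counting same-species colonies at either reading as positive. Only zones that remain bare earn "screen-negative". Could the meropenem just wear off? I'll check by holding the control and combination disks equally long. Clear zones there would argue against decay alone, while growth inside the control zone means starting over. Late colonies aren't well validated, so I'll follow up with population analysis profiling.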